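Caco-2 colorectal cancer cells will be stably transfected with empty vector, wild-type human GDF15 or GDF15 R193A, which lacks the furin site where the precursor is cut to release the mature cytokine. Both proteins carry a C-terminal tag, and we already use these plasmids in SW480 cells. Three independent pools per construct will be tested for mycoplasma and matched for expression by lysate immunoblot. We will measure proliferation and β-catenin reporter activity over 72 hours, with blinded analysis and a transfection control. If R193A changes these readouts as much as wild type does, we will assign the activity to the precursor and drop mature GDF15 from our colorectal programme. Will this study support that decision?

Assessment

Equal effects from the two constructs would point to the precursor only if R193A yields little or no mature GDF15 in Caco-2 cultures. The substitution removes recognition by furin, but it leaves neighbouring arginines in an exposed linker. Trypsin-like proteases need only a single accessible basic residue, and Caco-2 cells make such enzymes, including matriptase at their surface. Serum can contribute others. A cut a few residues from the normal position would release an essentially complete, disulfide-bonded mature domain. Behaviour in SW480 cannot settle this, because protease complements differ between lines.

The lysate immunoblot would probably miss that event. Mature GDF15 is secreted, so lysates mainly show precursor in transit, and the pools could look well matched while both release cytokine into the medium. Even partial cleavage could give equal readouts if the response saturates as protein accumulates over 72 hours.

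Caco-2 cells also supply their own GDF15. That background is shared with the empty vector pools, so by itself it would not make both constructs differ from the control. The C-terminal tag could alter activity, but it is common to both proteins and is a lesser concern if wild type gives a clear response. It also stays with the mature domain, making any released product easy to follow. Integration effects should largely average out across three independent pools.

As designed, the study would not support dropping mature GDF15. Cleavage of R193A in these cells is far from certain, but it is plausible enough to matter and would produce exactly the result being treated as decisive. Add a reducing immunoblot of concentrated 72-hour conditioned medium from every pool, probing for the tag alongside a dilution series of wild-type medium. Assign activity to the precursor only if both constructs clearly differ from empty vector and mature protein is undetectable in the mutant medium at a small fraction of the wild-type level. If a mature-sized band appears, the cytokine should stay in the programme.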